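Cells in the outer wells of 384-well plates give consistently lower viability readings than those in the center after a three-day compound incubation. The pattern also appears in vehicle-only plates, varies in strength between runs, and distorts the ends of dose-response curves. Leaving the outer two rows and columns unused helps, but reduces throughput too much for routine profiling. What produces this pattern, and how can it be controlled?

This edge effect is mainly evaporation, which concentrates salts and compound in outer wells. Temperature gradients after seeding add to it by making cells settle unevenly.

Use breathable seals or vapor-trapping lids and 50 to 60 µL per well. Incubate plates unstacked in a loosely covered humidified box, in a rarely opened incubator. Rest freshly seeded plates at room temperature for 30 to 60 minutes, and equilibrate for 30 minutes before luminescent readouts.

To check, compare vehicle plates on days zero and three. A growing pattern with lower edge volumes indicates evaporation, while an immediate one suggests dispensing or readout temperature.

If some bias remains, randomize dose positions and normalize to distributed vehicle wells, or fill just the outermost ring with PBS, leaving 308 usable wells.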